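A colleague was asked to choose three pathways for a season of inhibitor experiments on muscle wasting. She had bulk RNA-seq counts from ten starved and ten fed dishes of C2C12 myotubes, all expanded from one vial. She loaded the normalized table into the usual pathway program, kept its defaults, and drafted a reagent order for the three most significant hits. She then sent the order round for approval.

The order should wait until the ranking behind it has been checked. Her program, GSEA, scores genes by signal-to-noise and judges sets by shuffling sample labels. Dishes from one vial can be so alike that counting noise dominates, and a twofold change can then score several times higher in an abundant transcript than in a scarce one. Those large scores vanish on shuffling. She could spend months inhibiting a pathway that merely contains a couple of abundant, changed transcripts, and having ten dishes per condition offers no protection.

She should get dispersions from the raw counts with edgeR, treating values near or below 0.01 as a strong warning. The deciding check is a series of score boxplots, each covering 1,000 genes, from lowest to highest mean count. If they fan out continuously, she should rebuild the shortlist with preranked GSEA, supplying every expressed gene's signed score and selecting unweighted scoring with gene-set permutation.

Before buying anything, she should inspect each candidate's leading edge for dependence on a few high-count genes. She should also run camera, since coregulation can make preranked results overconfident.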